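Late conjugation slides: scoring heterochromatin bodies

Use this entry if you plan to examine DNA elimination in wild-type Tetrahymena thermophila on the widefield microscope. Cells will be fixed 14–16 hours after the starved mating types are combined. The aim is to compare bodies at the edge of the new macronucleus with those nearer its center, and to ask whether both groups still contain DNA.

1. Collect your main sample near 14 hours. Most exconjugants lose Pdd1p staining by 15 hours, although some bodies last until 16.

2. Locate discrete Pdd1p foci and classify them as peripheral or central. This keeps selection independent of DNA staining.

3. Always include an anti-DNA antibody. This step matters most, because the bodies contain DNA and stain strongly with the antibody while appearing depleted with DAPI. DAPI alone would produce false calls of DNA loss.

4. Run a DNase-treated slide and a slide with the anti-DNA antibody omitted. These test whether the signal depends on DNA and on the antibody. Both should go dark, so resolve any residual staining before continuing.

5. For corroboration, hybridize with Cy3-labeled Tlr1 probe before immunostaining Pdd1p. Colocalization locates this eliminated element in the bodies, but does not reveal whether excision has occurred.

6. Tabulate relative staining for each position, since neither label is a validated measure of DNA concentration here. Record antibody-positive bodies as containing DNA, however faint their DAPI signal.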